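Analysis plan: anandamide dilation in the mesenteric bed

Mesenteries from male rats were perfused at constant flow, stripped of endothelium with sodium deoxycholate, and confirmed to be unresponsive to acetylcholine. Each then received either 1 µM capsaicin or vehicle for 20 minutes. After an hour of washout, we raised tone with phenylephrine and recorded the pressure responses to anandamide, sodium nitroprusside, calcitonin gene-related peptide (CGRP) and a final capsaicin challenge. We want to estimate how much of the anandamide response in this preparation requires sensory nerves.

The primary analysis will be a direct comparison of the two pretreatment groups.

That comparison can overstate the neural share when a dilator relies on endothelial nitric oxide (NO). The CGRP released by capsaicin can almost eliminate stimulated NO production within an hour, while prostanoids keep acetylcholine relaxation looking normal. Our beds, however, lost their endothelium before either pretreatment. Neither group had an endothelial NO response to lose, so no additional experiments to isolate one are needed.

We will express each relaxation as a percentage of the phenylephrine-induced pressure rise, treating the rat as the experimental unit. We will confirm that tone was comparable between groups, that the final capsaicin challenge failed to dilate pretreated beds, and that the muscle still relaxed to nitroprusside and CGRP.

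At each anandamide dose, we will subtract mean relaxation after capsaicin from mean relaxation after vehicle and report the difference with its 95% confidence interval. Provided the routine checks are satisfied, a reduction will be interpreted as the sensory nerve contribution in the denuded bed.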